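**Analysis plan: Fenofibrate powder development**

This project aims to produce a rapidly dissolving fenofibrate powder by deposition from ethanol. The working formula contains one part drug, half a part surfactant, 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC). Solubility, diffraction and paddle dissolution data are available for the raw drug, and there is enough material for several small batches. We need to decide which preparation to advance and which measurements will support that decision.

**Preparations.** The lead candidate will be loaded onto croscarmellose alone, dried for a day at 40 °C, sieved and then mixed with MCC. One comparator will have identical ingredients, with MCC present during drying. Both will use 0.3–0.85 mm granules. The other comparator will be a dry blend.

**Rationale.** Making only a one-pot batch would hide the effect of drying with MCC, which can either hasten or delay release relative to dry mixing. Late addition can give about twice the early release with ezetimibe. That benefit is unconfirmed for fenofibrate, and findings vary across laboratories, so we will allow for either direction.

**Primary outcome.** We will compare percent dissolved at ten minutes, at equal doses and in triplicate, reporting pairwise differences with confidence intervals.

**Supporting outcomes.** Solubility and crystallinity will be descriptive only, since favourable values can accompany slow release.

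**Decision.** We will advance the fastest preparation with adequate flow. Surfactant will be adjusted afterwards, because raising it may not overcome an unfavourable mixing order.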